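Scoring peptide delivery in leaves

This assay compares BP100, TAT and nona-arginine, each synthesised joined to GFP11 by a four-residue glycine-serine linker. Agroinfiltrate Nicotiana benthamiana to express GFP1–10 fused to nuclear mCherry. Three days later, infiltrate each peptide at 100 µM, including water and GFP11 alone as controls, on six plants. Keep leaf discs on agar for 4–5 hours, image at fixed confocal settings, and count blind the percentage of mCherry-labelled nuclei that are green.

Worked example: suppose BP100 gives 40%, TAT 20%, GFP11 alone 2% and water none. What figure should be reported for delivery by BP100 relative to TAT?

Let's start with what makes a nucleus green: the peptide has to enter the cell, and its GFP11 has to assemble with GFP1–10. Could TAT hinder assembly more than BP100 does? To explain our whole gap, it would have to push half of the otherwise detectable cells below threshold. But GFP11 tolerates a wide range of fusion partners, these peptides are short and share a flexible linker, and we allow hours for assembly. Modest rate differences are plausible, but we have no particular reason to expect one that large.

Next, could we be counting entry through infiltration damage? GFP11 alone gives just 2%, so that route contributes little, and the water control shows no background being scored as green. Using mCherry-labelled nuclei as our denominator also restricts us to cells that express the sensor.

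So we divide 40% by 20% and report about twofold delivery for BP100 relative to TAT. Subtracting unassisted entry gives 38 divided by 18, or 2.1, which is essentially the same answer. We should describe this as twice the proportion of reporter-expressing cells with detectable delivery at 100 µM after 4–5 hours, since counting positive nuclei does not measure how much peptide each cell received.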